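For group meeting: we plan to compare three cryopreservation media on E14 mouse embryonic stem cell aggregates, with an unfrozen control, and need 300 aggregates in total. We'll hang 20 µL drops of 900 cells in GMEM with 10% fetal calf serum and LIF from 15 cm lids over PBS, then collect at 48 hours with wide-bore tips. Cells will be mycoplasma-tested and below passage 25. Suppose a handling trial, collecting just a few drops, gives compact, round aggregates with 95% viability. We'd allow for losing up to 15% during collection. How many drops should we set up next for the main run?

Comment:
We need 300 aggregates after losing up to 15%, so we divide 300 by 0.85 and get 353 drops, provided each drop gives one aggregate. That is a reasonable expectation for E14 cells. Nine hundred cells settle to the bottom of the same curved drop and adhere readily, and the trial would show that they compact in our serum and LIF. An occasional empty or split drop is unlikely to move the total much.

Scaling up could change conditions on the lids, so we should think about space and drying. A 15 cm lid comfortably holds 60 drops about a centimetre apart, with a clear margin for turning it over. PBS underneath limits evaporation over 48 hours, and each aggregate has the same 20 µL of medium however many neighbours it has. Nothing there calls for extra drops.

Collection is where a few drops tell us least. Aggregates can remain on the lid, cling inside a tip or leave with the supernatant, but those are the losses our allowance already covers, and wide-bore tips leave ample clearance for aggregates this small. Pooled aggregates can also stick together, reducing our count without any cells being lost. Real fusion takes hours of contact, though, whereas each lid takes minutes to harvest, and we have no pooled culture step planned before freezing.

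We might also lose aggregates during freezing and thawing. However, our 300 are the starting material, 75 for each of three media and the unfrozen control. How many come back intact is part of the comparison, so we have no reason to add a second allowance for it.

We will set up 360 drops on six lids of 60. The drops take 7.2 mL at 45,000 cells per mL, or 324,000 cells, which one small flask easily supplies. Even the full 15% loss leaves 306 aggregates, and we can be reasonably sure of filling all four groups with the method as it stands.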